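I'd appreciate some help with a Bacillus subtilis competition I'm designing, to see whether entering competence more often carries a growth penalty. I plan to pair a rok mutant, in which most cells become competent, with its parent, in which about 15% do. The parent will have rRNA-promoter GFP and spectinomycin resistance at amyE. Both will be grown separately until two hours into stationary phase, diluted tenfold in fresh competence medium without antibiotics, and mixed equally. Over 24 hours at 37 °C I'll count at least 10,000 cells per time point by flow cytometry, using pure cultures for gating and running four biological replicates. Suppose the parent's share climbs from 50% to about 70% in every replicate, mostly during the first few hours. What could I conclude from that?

Competent B. subtilis cells pause growth and division, and they resume later than their noncompetent neighbours after dilution into fresh medium. A mostly competent population should therefore lose ground early, with the ratio settling once both strains are growing or have reached stationary phase.

The label could affect fitness, but making GFP and a resistance protein without selection should be neutral or slightly costly. To explain your result, it would have to confer a substantial advantage. Since the labelled strain is the one winning, any burden would make you slightly underestimate the difference.

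Going from 50% to 70% changes the parent-to-mutant ratio from 1 to about 2.3, equivalent to roughly 1.2 extra doublings. You could conclude that the highly competent rok mutant has a reproducible competitive disadvantage in these conditions, concentrated in early outgrowth. That size and timing fit a growth penalty from competence, although Rok also regulates other genes, so the measured penalty is that of the rok mutant as a whole.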